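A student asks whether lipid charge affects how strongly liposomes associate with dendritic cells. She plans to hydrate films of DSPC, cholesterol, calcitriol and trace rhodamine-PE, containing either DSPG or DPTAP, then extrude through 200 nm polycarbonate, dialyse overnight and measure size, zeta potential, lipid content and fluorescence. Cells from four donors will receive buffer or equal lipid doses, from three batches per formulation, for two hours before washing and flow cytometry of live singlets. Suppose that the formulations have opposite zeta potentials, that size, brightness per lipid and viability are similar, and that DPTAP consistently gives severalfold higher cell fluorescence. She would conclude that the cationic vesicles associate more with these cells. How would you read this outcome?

Higher cell fluorescence could simply mean that one formulation is brighter, larger or more damaging to the cells. Here, brightness per lipid, size and viability are similar, lipid doses are equal, and she gates on live singlets, so none of those readily explains a severalfold difference. The opposite zeta potentials confirm that the intended charge contrast was achieved.

The next question is whether the dye follows the vesicles. Rhodamine-PE is anchored by two acyl chains and should transfer slowly from rigid DSPC and cholesterol bilayers over two hours, so independent dye movement is unlikely to dominate. At trace loading, relief of self-quenching should also be small, and rhodamine is fairly insensitive to endosomal acidity. Calcitriol can alter dendritic cell behaviour, and the formulations might retain different amounts, but its effects are largely transcriptional and unlikely to produce such a gap within two hours.

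Flow cytometry won't distinguish vesicles stuck to the surface from those taken inside, and cationic vesicles may well remain attached through washing. That would undermine a claim about internalisation, but association includes both. Cationic vesicles may also adsorb medium proteins or cluster and settle onto cells. Those are possible routes to greater association, and she isn't claiming a particular mechanism. Free clusters should mostly be excluded by washing and cell gating.

I would read the outcome as she does and go ahead as planned: under these conditions, the cationic DPTAP vesicles associate more with these dendritic cells than the anionic DSPG vesicles do. With a consistent severalfold difference across the batches and donors, I'm fairly confident that the risk of a measurement artefact explaining it is low.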